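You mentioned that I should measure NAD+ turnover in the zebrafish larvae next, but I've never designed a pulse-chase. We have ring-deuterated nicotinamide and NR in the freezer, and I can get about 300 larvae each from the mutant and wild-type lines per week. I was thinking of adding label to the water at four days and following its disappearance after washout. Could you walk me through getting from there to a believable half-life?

Your plan is workable. I'd use the nicotinamide, since NR is less stable and much of it will be cleaved to nicotinamide anyway. The main trap is recycling: NAD+ consumption releases labeled nicotinamide that gets salvaged, so plain washout overestimates the half-life. Chase with unlabeled nicotinamide instead.

- Pilot the pulse first. Try 10, 30 and 100 µM from day three to day four, and pick the lowest dose giving roughly 20% enrichment or more with little change in total NAD+.
- Wash three times in a mesh basket, then transfer to plenty of medium at 28.5°C. Pilot both equal and tenfold higher unlabeled nicotinamide. Faster decay with more suggests recycling, but high concentrations can inhibit sirtuins and PARPs.
- Sample at 0, 1, 2, 4, 8 and 24 hours, adjusting after the pilot. Three pools of 15 per time point uses 270 larvae per genotype. Use separate wells, refresh the medium regularly, and check your approval if you'll pass five days.
- Rinse quickly, remove the liquid and snap freeze. Extract in cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, then promptly neutralize with ammonium bicarbonate.
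- Measure all NAD+ isotopologues and free nicotinamide by LC-MS. If your label is d4, expect mostly M+3 NAD+, because redox cycling removes one deuterium. Sum M+3 and M+4, or you'll mistake that exchange for turnover.

Fit the labeled fraction to an exponential decay, starting once free nicotinamide labeling has fallen. The half-life is 0.693 divided by the rate constant. Growth also dilutes label, so if NAD+ per larva rises, fit labeled NAD+ per larva to estimate consumption. If nicotinamide stays labeled, model it as the precursor or report an apparent half-life.

Run stage-matched genotypes together over at least three weeks, treating independent clutches as replicates. Report pool size too, since equal half-lives can hide different fluxes.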